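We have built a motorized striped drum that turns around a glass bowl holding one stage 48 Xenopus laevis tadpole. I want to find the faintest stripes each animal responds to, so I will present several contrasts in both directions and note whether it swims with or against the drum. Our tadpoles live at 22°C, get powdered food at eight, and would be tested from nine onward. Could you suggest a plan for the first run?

Change the feeding before you tune the contrasts. Your drum needs a swimming animal, and an hour after breakfast many tadpoles may be too satiated to move much. Calling those trials misses would make their vision seem poorer than it is. Omitting them would leave few trials for each threshold.

End each animal's final meal about 24 hours before its slot, and rehouse it in clean medium so there is nothing left to filter. Cancel the eight o'clock feed on test day, keep the bowl free of food, and feed each tadpole when its series is over.

At every contrast, record how many trials gave a direction and how many of those matched the drum. If responses are scarce even with bold stripes, look for stillness and stray food before adjusting the apparatus.

Try a small batch first. The one-day fast rests on experience with animals reared at 16°C, and yours may get hungry sooner. Check that most keep swimming and remain in good condition, and shorten the fast if they weaken.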